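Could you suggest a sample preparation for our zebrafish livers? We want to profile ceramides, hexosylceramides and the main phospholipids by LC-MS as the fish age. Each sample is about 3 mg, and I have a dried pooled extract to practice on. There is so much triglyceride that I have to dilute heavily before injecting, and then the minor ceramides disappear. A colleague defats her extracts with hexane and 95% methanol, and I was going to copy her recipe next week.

Ceramides are weakly polar, and their distribution between hexane and methanol depends sharply on water. Compared with anhydrous methanol, expect to lose about a quarter of their methanol-layer signal at 2% water and more than half at your colleague's 5%. Short chains are not reliably spared. Since 2% already removes most triglycerides and cholesteryl esters while keeping phospholipids and hexosylceramides, start there.

1. Add class-matched internal standards, including a deuterated ceramide, to the livers before extraction. They correct for losses, although they cannot rescue a peak that has become undetectable.
2. Make 2.0 mL of water up to 100 mL with anhydrous methanol. Measure carefully, because this matters most.
3. Add 1 mL of that mixture and 2 mL of hexane to each dried extract.
4. Vortex three times for 30 seconds each, and centrifuge for five minutes.
5. Set the upper hexane layer aside, and dry the lower layer under nitrogen at 30°C.
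6. Reconstitute with less dilution than you use now. This is what may bring your minor ceramides into view.

The expected losses come from limited work on mouse pancreas, so check your pool before committing the fish samples. Partition it in triplicate at 0%, 2% and 5% water and analyze both layers. For each class, calculate f = M/(M + H), where M and H are the amounts in methanol and hexane, corrected for dilution and response. Confirm that the standards divide as the native lipids do, and choose the least water that clears enough fat.

If ceramides are still too weak, back-extract the hexane with fresh methanol phase and combine the lower layers. In theory, n equal extractions recover 1 − (1 − f)^n, but you must recheck triglyceride carryover. Avoid extra hexane washes, which should remove more ceramide.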